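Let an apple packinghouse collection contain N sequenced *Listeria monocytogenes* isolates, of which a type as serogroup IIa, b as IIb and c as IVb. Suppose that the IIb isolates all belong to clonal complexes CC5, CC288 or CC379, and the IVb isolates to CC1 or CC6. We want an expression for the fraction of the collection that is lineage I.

A serogroup records which marker genes a strain carries. The IIb marker, ORF2819, occurs in some lineage III strains as well as in lineage I. If x of the IIb isolates are such strains, the lineage I fraction is (b − x + c)/N, and finding x ordinarily takes a phylogeny.

Here, every IIb isolate belongs to CC5, CC288 or CC379, all established lineage I complexes, so x is zero. CC1 and CC6 are also lineage I, while the IIa isolates count as lineage II. Use the usual fraction, (b + c)/N.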